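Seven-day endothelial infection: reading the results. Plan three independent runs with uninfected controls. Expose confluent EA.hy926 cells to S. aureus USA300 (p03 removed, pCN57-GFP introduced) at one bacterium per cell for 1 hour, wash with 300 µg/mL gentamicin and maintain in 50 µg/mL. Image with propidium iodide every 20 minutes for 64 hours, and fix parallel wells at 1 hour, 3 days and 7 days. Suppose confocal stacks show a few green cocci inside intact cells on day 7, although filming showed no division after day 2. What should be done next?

The obvious reading is that a few bacteria remain inside endothelial cells for a week, apparently without dividing. Could this be peculiar to the labelled strain? It would have to differ substantially in entry or survival, but p03 mainly carries antibiotic resistance, and the main adhesins and toxins are chromosomal. GFP imposes a modest burden that is unlikely to create week-long retention. The reading holds, and the next step is to establish whether these cocci are alive, since GFP can outlast viability. Wash parallel day 7 wells free of gentamicin, lyse the cells and plate, incubating for at least 72 hours to catch small colonies. Regrowth would demonstrate viable persistence.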